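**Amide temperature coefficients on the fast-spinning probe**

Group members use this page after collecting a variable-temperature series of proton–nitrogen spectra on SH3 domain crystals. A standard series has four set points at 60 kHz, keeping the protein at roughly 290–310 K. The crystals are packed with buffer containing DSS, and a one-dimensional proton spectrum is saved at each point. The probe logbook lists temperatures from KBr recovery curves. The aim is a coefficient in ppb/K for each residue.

1. **Treat the logbook values as provisional.** In this range, bromine T1 is a weak thermometer. Even when it mirrors the set points, its span can be 50% too large, shrinking every coefficient by a third.
2. **Record both KBr T1 and shift at your settings, speed and flows.** They can be about 10 K apart. Convert T1 as for the logbook, and convert drift-corrected shifts with T = T_ref − (δ − δ_ref)/0.025, anchored at a known temperature with slow spinning. Use ppm and kelvin.
3. **Read water against DSS, using T ≈ 96.9(7.83 − δ).** This independently measures the sample itself. If additive hydroxyls obscure water, use sealed neat methanol's peak separation: T = 409.0 − 36.54Δ − 21.85Δ².
4. **Choose the proton scale when a second span agrees within 1–2 K.** Leave outliers out, because averaging imports their error. Without agreement, quote coefficients on every scale.
5. **Log offsets and spans separately.** Either can be wrong alone. Other groups' experience is inconsistent, so check each probe afresh.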